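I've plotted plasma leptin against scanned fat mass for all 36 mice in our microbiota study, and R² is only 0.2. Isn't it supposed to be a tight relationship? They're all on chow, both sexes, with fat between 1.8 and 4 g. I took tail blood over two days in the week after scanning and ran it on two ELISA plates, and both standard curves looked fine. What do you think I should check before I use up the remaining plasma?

It is tight across lean to obese mice, but over just 1.8 to 4 g of fat, an R² of 0.2 is plausible with nothing wrong. Narrow range is my best bet, as scan error and normal leptin fluctuation become large relative to the signal. Before thawing anything, check these in order:

1. Colour the plot by sex and microbiota group, since different lines can blur when pooled. Fit log leptin against fat and sex, then add group. Scanners can count a variable share of an enlarged caecum as fat in germ-free mice, and possibly after antibiotics. If you have such a group, look for wider scatter or low leptin for its scanned fat, and check against fat pads dissected blind at the cull.
2. Plot residuals against bleed day, time and fasting status. Leptin falls with fasting and rises during night feeding. Check for weight change between scanning and bleeding too.
3. Compare residuals and shared controls by plate, because good curves don't exclude an offset. Adjust for plate or day unless confounded with sex or group.
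4. Look for samples near the bottom standard, duplicate CVs above 15% and haemolysis. Lean mice often read where precision is poorest.

If the assay looks suspect, rerun six to eight samples drawn from both plates together, in duplicate and less diluted if they read low. Repeat the rest only if those disagree with the originals. If sampling was inconsistent, a fresh bleed at a fixed time with a same-day scan will help more, though it won't fix caecal error. If nothing turns up, report the result and keep your plasma.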